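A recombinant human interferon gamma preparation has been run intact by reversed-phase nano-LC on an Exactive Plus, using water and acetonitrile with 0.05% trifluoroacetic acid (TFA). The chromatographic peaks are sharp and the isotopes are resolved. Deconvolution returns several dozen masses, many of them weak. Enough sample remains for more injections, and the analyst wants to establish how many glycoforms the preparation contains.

Start with how the peaks arise. A glycoform of mass M carrying z protons appears at M/z + 1.0073. TFA pairs with basic sites, and some stays attached as the droplets dry. With n molecules bound,

m/z = (M + n × 113.993)/z + 1.0073.

One glycoform therefore yields several masses. Strong forms acquire false neighbors, while weak forms sink toward the noise.

The binding is noncovalent, so collisions should undo it, but their location matters. On an Exactive, in-source collision-induced dissociation can leave adducts unchanged even at 100 V. All Ion Fragmentation (AIF) at just 10 eV can cut them roughly tenfold. The settings share no common scale, and the nitrogen-filled collision cell may transfer energy better. Halving TFA or blending it with difluoroacetic acid (DFA) still supplies enough TFA to bind. The procedure follows from this.

1. Pick strong, medium and weak glycoforms. For each, sum the three strongest isotope peaks across the three strongest charge states to obtain U.
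2. Sum the satellites for n = 1 to 3 likewise to obtain A. Track U and A/U in triplicate.
3. Enable AIF at its lowest energy. This may suffice if the separation needs TFA.
4. If you can spare resolution, also replace all TFA with 0.05% DFA, which should leave almost no adducts. Use offsets of n × 96.002/z and reselect charge states, which rise by about one. Going to 0.1% can recover separation but lose weak forms.
5. Keep the condition giving the most glycoforms with clean, non-overlapping isotope patterns above a fixed threshold, such as 10,000, in all three runs.
6. Since collisions can also break glycans, compare AIF on and off for increased sialic acid loss (291.095 Da). An unchanged charge distribution is only indirect reassurance.

Evidence for this behavior is narrow, so test in-source activation on and off on your own setup. Report glycan compositions as proposed.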